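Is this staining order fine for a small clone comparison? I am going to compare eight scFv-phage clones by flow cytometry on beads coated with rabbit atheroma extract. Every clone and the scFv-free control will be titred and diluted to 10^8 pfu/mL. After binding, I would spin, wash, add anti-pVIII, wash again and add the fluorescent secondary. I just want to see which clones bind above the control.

Yes, that order is reasonable. Spinning before anti-pVIII causes trouble on these beads when supernatants have unknown, unequal titres. Background then grows between 10^9 and 10^10 pfu/mL, making prolific clones look positive, which is why such screens postpone the spin and wash until after the antibody.

Your clones and control will all sit at 10^8 pfu/mL, so none has extra particles with which to imitate binding. Go ahead and wash first, treat every tube alike, and compare each clone's geometric mean fluorescence with the control's.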